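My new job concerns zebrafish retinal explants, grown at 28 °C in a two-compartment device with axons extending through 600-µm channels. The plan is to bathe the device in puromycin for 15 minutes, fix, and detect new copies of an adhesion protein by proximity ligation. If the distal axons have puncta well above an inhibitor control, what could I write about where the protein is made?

I'd be using a final snapshot to establish an origin, with an interval in which things could move. A lasting tag records its whole journey, so its destination can look more important than it is. I remember this from PET tracking, where metal label leaks from dying cells, accumulates in bone, and inflates the apparent number of cells there.

My explant is a large labelled source, and the axons are a possible destination. Even slight export could make me report local synthesis where there is little or none. I could write only that new protein was detected in axons.

In rat cortical neurons, labelling only cell bodies can put signal into axons across 750 µm in 15 minutes. The mechanism is unknown and my fish cultures are cooler, so I must test rather than assume it. I'll give puromycin to the axonal side alone, at lower volume, and check that the explant stays blank. In sister devices I'll label only the explant and count distal puncta. Axon-only signal above an inhibitor-pretreated background would support local synthesis, more strongly if it also exceeds that crossover.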